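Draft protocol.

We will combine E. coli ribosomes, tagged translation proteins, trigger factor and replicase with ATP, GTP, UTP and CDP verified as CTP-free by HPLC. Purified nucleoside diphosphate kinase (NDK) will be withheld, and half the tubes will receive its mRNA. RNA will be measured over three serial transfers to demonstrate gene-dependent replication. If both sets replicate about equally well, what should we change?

Comments. The obvious worry is CTP in the CDP, but the HPLC check answers that.

More telling is that the missing function is native to the source of your reagents. When an ingredient quietly covers a need, meeting it deliberately gains little. Bacteria can obtain iron through a protein digest in their medium, for example, which hides the value of an added iron carrier.

Here each transfer would bring fresh host NDK with the components. The controls would keep replicating, and a functional gene would appear unnecessary. Revise as follows:

1. Remove trigger factor from the recipe. It is nonessential and can retain high NDK activity however promising the repurification looks for other proteins.
2. Pass each remaining tagged protein through two affinity columns under stringent conditions.
3. Wash ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, then exchange into buffer with 30 mM KCl.
4. Check translation yield, expecting some decline, and confirm a response to NDK mRNA before restarting the transfers.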